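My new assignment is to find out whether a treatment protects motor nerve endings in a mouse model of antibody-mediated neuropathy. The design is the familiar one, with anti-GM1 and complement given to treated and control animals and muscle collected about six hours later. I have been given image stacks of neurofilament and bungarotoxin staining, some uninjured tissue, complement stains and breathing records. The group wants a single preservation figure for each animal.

What should earn a terminal the label "preserved"? Having neurofilament would be enough if injury always removed it. So soon after anti-GM1, though, the cytoskeleton may have come apart without going anywhere. Intensity, coverage and positive counts could then all look reassuring in badly affected animals.

So my figure has to be the share of terminals whose branches remain unbroken. This rests on little published work, and I'll look at injured beside uninjured tissue first, saving examples to define my categories.

Then I'll work blind, taking a minimum of 100 endplates per animal from the receptor stain. Each gets one label: normal for connected branching, fragmented for isolated pieces of any brightness, or absent. Doubtful gaps need following through neighbouring optical slices. I'll divide the normal count by the total and multiply by 100, showing the two injured classes separately.

I want uninjured muscle to come out almost entirely normal and another blinded scorer to agree. After that I'll compare the scores with complement and breathing. I can claim cytoskeletal injury from this, but I cannot infer permanent denervation.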